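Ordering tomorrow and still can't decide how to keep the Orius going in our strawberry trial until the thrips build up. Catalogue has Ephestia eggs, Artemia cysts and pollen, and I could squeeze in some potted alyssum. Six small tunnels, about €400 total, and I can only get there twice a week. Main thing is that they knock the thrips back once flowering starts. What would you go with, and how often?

I'd go with Ephestia eggs plus potted alyssum, then cut back the eggs as flowering starts. Ephestia is the most reliable of those foods for egg laying and nymph survival, while alyssum supplies pollen, nectar and shelter between visits.

Feed at both visits each week, starting at roughly 0.5 g per 100 m² each time, sprinkled on leaves around the release points. For 600 m² over six weeks, that's about 36 g. Freeze it in single-visit portions and apply to dry foliage, since damp eggs go mouldy. Add four to six alyssum pots per tunnel, on the drip line if possible. Buy them already flowering and free of insecticide treatment, because residues can kill Orius. I'd allow about €180 for eggs and delivery, €100 for plants and €120 for a top-up release.

Well-fed Orius may kill fewer thrips, so halve the ration when the first flowers open and stop once most plants are flowering or thrips are turning up regularly. Strawberry pollen will help carry them from there. Keep the regime the same in all six tunnels so it doesn't confound the trial.

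Each week, tap 20 to 30 flowers or shoots per tunnel over a white tray, and check the alyssum too, as it can host thrips. Orius nymphs after two or three weeks mean they're establishing. If they stay on the alyssum once the crop blooms, trim it and leave the cuttings among the strawberries. If there are no nymphs, or thrips rise on two successive counts, use the top-up money. Below about 15 °C or in short days, Orius establish poorly whatever you feed, and Neoseiulus cucumeris is the better stopgap.

Artemia is the better buy if your area or a long wait makes Ephestia too expensive. It lasts longer on the crop, so weekly feeding will do, but choose decapsulated cysts sold for predators. I'd skip the pollen, since it also feeds thrips.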